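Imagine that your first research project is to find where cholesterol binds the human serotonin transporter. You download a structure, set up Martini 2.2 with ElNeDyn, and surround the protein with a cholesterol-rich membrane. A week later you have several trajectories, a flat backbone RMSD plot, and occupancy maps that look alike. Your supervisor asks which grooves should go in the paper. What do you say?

You say that you need to look at the side chains first. Remember where those elastic springs attach: to backbone beads. A tyrosine that should be tucked against the core can roll out into the membrane and remodel a groove. Your RMSD plot won't show it, and every replica can make the same mistake.

So write down the big residues in and next to each groove, aromatics first, and include grooves where related structures hold cholesterol. Map the atomistic structure onto beads. For each residue, measure from its outermost bead to a backbone bead in the core. Call that x, and watch it for a few microseconds. Does it leave its starting value and stay out in the lipid?

If so, ask whether the real protein does that. When experimental structures and atomistic runs keep it inward, you have grounds to intervene. A homology model is less convincing. If it wanders atomistically too, leave it alone.

You already have trajectories, so compare occupancy in the inward and outward frames. An obstruction should reduce binding, but new contacts could raise it. If the artificial flip matters, or you have hardly any inward frames, you rerun.

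Give just that residue a spring, one half k times the squared displacement of x from its reference. We use an internal distance so the transporter can still drift and tilt. Start k at RT over the atomistic variance. For a standard deviation of 0.05 nanometers at 310 kelvin, that's about a thousand kilojoules per mole per square nanometer. Tune it to get the orientation right, never to get the occupancy you hoped for.

Now, here is the part to underline. Start with the ring tucked in, and keep that spring on through equilibration and the whole of production. Release it, and the ring can roll straight back out. If you compare relatives, treat the matching residue consistently.

Afterward, recheck x, show occupancy both ways, and make sure distant grooves hardly changed. We know this problem from one position in this family, and we can't say whether newer force fields share it. So look each time, and accept that an undistorted groove may really be weak.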